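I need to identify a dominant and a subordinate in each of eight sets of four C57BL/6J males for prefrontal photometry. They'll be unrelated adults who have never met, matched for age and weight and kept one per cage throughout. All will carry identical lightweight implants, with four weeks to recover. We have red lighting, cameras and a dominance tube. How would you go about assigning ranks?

Surgery is the obvious worry, but identical implants and a month's recovery should leave no male specially handicapped. The harder problem is that you want to measure a relationship between individuals who don't yet have one. Quick contests among strangers name a winner each time without necessarily settling who will yield next time.

With the tube alone, your males could still be trading places after a week, probably for lack of territorial interaction. You would then sort recordings by temporary labels and dilute any neural difference. Findings vary between labs, so verify stability in your own sets.

I would establish the hierarchy first and measure it second. Over about six days, stage twelve resident-intruder encounters per set under dim red light, so that each pair spends 30 to 60 minutes together in each one's home cage. From the videos, time fleeing, avoidance, curling up and upright fending. The male with the greater fraction of a pair's defensive time is likely to rank lower, but attacks and weight are poor guides. Next, hold tube tournaments for seven days or more, with two round robins daily and the order reversed in the second. Choose your animals once winners repeat above chance and ranks have stayed the same for four round robins.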